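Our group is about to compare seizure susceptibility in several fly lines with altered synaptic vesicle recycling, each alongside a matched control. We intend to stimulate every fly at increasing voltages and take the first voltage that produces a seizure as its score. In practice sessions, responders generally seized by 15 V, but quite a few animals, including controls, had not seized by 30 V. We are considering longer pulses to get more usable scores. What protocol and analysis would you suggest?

Run two voltage schedules on separate flies, one beginning above the usual seizure voltage, and compare the proportion that seizes under each. The weak opening trains of a rising series can apparently make flies harder to seize, even with five minutes of recovery. Because genotypes may differ in this effect, an ordinary threshold can pass for a very high one.

1. Before lengthening the pulses, try a 20 V start on fresh flies alongside your low start. Adjust it if it is not comfortably above typical responder thresholds on your rig.
2. Within every line and control, assign flies randomly to 5, 10, 15, 20, 25 and 30 V or to 20, 25 and 30 V.
3. Apply 0.1 ms pulses at 200 Hz for 2 s, allow five minutes between trains, and finish at the first seizure. Follow the giant fiber response with single pulses so that failed preparations aren't counted as resistant.
4. For each schedule, test the proportion seizing in the mutant against its control with Fisher's exact test.
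5. List first-seizure voltages separately for low-start responders, remembering that they may not represent the whole line. The other schedule cannot locate thresholds under 20 V.
6. Subtract the mutant-minus-control difference in proportions at the high start from that at the low start. The standard error is approximately √Σ[p(1−p)/n], summing over the four groups with proportion p and size n. At twenty flies per group, expect a 95% interval of about ±40 percentage points.

Resistance on both schedules points to lower baseline susceptibility. Resistance on the low start alone points to stimulation history, which you can separate from time mounted by delaying another high-start group for 15 minutes.

This advice rests on small samples from a single laboratory, and some strains show little schedule effect. Where your two schedules demonstrably agree, you can keep one and treat non-responders as censored. For any highly sensitive line, use 1 V steps from 1 V.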